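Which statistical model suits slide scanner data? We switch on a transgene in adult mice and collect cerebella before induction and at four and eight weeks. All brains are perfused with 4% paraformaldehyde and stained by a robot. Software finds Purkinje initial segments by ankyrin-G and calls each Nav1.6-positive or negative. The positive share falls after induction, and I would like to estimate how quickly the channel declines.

**Best answer:** Restain before modelling any decline, even a partial one. Paraformaldehyde or a weak antibody can conceal Nav1.6 more in one group than another, however uniform your automation. Fix fresh cohorts with glyoxal and choose an antibody that labels nearly every control segment. Have the software find the Kv1.2-positive pinceau around each segment, since granule layer ankyrin-G confuses identification, and check that pinceaux persist after induction. Compute 100 × positive segments / Kv1.2-identified segments per mouse. Your trend may disappear entirely. How much glyoxal alone helps is unsettled, but you can check by changing only the fixative.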